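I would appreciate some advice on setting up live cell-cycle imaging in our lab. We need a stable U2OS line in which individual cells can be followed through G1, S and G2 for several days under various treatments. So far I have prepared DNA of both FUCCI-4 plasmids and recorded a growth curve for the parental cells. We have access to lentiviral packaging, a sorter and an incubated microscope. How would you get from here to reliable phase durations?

Remove H1-Maroon1 from the mTurquoise2-SLBP plasmid before you package anything. It is tempting to keep this always-visible marker and sort on it, but stable lentiviral expression can impair U2OS proliferation and so alter your timings. It reports mitotic condensation, and the other three reporters distinguish G1, S and G2 without it.

1. Confirm the EcoRI sites on your map, digest, gel-purify the backbone, religate it and sequence the junction.
2. Add SV40-driven resistance cassettes at the MluI sites, because no constant color remains. Use neomycin resistance for SLBP and hygromycin resistance for Clover-Geminin/mKO2-Cdt1.
3. Make each virus separately and transduce with both. Select for four to seven days, beginning around 200 µg/mL G418 and 150 µg/mL hygromycin, as adjusted by your kill curves.
4. Wait at least 48 hours after splitting, then sort the asynchronous culture. Display Geminin against SLBP, colored by Cdt1, and collect along the cycling path. G1 has low Geminin, moderate SLBP and modest Cdt1. Geminin is intermediate in S and peaks in G2, while SLBP declines toward mitosis.
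5. Reject Geminin-low cells with the very highest Cdt1 and SLBP. They look like excellent G1 expressers but are often quiescent or senescent. Find the cutoff in a stained parallel culture, looking for low Ki67, high p21 and large nuclei.
6. Bank vials early, and replace working cultures within a month with thawed, re-sorted cells.
7. Merge the three channels for segmentation and subtract background from a ring around each nucleus. Review divisions manually, since nuclei can be missed during cytokinesis.

Finally, compare growth with your parental curve, verify the gates against DNA content, and record a pilot as long as the real experiment. Evidence for the fusion's harm is limited to lentiviral U2OS cells, with its size and mechanism unsettled. Should you later need a chromatin marker, test it against a line without one.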